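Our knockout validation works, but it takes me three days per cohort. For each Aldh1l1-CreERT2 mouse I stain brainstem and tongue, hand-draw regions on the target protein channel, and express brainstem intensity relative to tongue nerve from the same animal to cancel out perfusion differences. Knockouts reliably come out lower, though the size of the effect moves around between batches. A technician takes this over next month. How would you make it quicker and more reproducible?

I'd drop the tongue as your reference. Aldh1l1-CreERT2 can also delete in tongue Schwann cells, so if they make your protein, your denominator can fall too, shrinking the apparent knockout by a variable amount. Tongue also perfuses differently. Stop drawing on the target channel as well, since that biases you toward surviving signal.

1. Standardize fixation and imaging, and stain Cre-negative, tamoxifen-treated littermates in every batch.
2. Take three matched brainstem sections per mouse, and mask astrocytes using an independent marker, such as S100β, or SOX9 for a nuclear target.
3. Use one QuPath or Fiji script to subtract background and report each mouse relative to its batch controls.
4. Before handover, run the script on an old cohort, then have the technician repeat it blind. Compare that cohort's tongue nerve intensity between genotypes to see whether your old ratios understated the loss.

If the effect still drifts, check recombination by qPCR on brainstem DNA to separate variable deletion from variable staining.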